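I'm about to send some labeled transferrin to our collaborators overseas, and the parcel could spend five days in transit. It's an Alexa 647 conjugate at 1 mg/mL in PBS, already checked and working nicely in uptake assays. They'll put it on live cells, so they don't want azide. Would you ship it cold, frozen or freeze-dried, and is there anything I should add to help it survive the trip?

I'd ship it as a sterile liquid on cold packs, with nothing added. Transferrin and Alexa 647 are both robust, and at 1 mg/mL the conjugate should tolerate five days even if the packs warm up. Without azide, the main risk is microbial growth.

1. Pass it through a small, low-binding 0.22 µm filter in a hood, or use a sterile spin filter for small volumes.
2. Aliquot into sterile screw-cap tubes, seal them and wrap them in foil.
3. Use an insulated box with gel packs, padding the tubes so they can't freeze against them.
4. Send it on a Monday with the customs paperwork agreed beforehand, stating the species of origin, since blood-derived proteins can need an import permit.

Dry ice is a good alternative if they'll be storing it for months. Add 5 to 10% sterile trehalose or sucrose, snap-freeze single-use aliquots and use a courier that replenishes the ice. I'd only freeze-dry if long, hot delays are likely, and then with trehalose and a trial reconstitution first.

Ask them to keep the liquid dark at 4 °C, use it within a few weeks and spin it for ten minutes at top speed in a microfuge before use. Keep an aliquot yourself, so you can compare if their uptake looks different.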